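A marker found somewhere needn't have originated there. I've been reading about plant roots, where a red reporter meant to stay inside one cell compartment partly escapes into neighbouring cells. Those cells glow, and get credited with gene activity that happened next door. Any marker able to cross a boundary invites that mistake.

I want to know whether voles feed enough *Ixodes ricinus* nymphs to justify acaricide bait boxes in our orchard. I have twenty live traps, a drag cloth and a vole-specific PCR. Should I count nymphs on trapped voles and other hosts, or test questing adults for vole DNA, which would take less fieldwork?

Testing adults means inferring origin from a lingering marker, so one source could be credited with another's contribution. My reporter is host DNA, and my boundary is a molt, crossed in time instead of space. Voles that fed larvae would seem to feed nymphs, and I'd oversell the boxes.

Larval host DNA can survive both molts, sometimes as an adult's only detection, and two hosts may be two real meals. So I'll count nymphs on animals, and record any adult result as "larval or nymphal meal, stage unresolved". Labs disagree about this carryover, so before reading more into adults I'd check some reared on different blood at each stage.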